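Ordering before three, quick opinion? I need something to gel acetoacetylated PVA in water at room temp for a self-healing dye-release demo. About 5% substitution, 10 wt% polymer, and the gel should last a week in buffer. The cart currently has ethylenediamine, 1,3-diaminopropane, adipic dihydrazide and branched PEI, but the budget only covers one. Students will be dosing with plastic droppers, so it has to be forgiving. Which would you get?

Get the adipic dihydrazide. It gels acetoacetylated PVA in water at room temperature, its links resist hydrolysis better than those from the amines, and it is the easiest of the four for students to handle.

Assuming 5 mol% substitution, 10 g of your solution contains about 1 mmol of acetoacetate, so it needs roughly 85 mg of dihydrazide. Make a 4% stock and have students add 2 mL. At that dilution, a few drops either way won't matter, though a double dose will weaken the gel by capping sites. Mark the droppers, mix in the dye first, and allow anywhere from minutes to an hour or so for setting.

The tradeoff is slow healing at neutral pH. Make the gel at about pH 5 in dilute acetate buffer, press freshly cut faces together, and leave them covered for several hours or overnight. Do the week's soak near pH 7, where exchange is slower, and start a trial piece before the class.

Branched PEI is the better choice only if fast setting and tolerance of large overdoses matter more than lifetime. Its alkalinity promotes ester hydrolysis, and it holds on to anionic dyes, including most food colours, which could spoil the release demo. Skip both small diamines, which are corrosive, volatile and sensitive to dose.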